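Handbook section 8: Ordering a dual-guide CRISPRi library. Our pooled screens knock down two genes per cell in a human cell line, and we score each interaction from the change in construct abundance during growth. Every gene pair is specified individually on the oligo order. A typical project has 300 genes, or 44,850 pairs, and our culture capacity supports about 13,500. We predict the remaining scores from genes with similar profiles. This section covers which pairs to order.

1. Calculate the measurable fraction f. At 50% or less, prefer a reference panel. Finding similar genes requires shared partners, and scattering pairs among N genes leaves only about Nf², here 27.
2. Draw 46 genes randomly and pair each with every other gene. These 12,719 pairs provide 46 shared partners, which probably makes matching more reliable.
3. Spend the remainder on random pairs outside the panel, solely to test predictions.
4. Before ordering, mask a comparable dense map both ways and compare accuracy, because results differ between labs.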